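Dear student,

An ecologist seeing a forest score of 40 would naturally take it to mean 40% forest. Yet in products merged from several maps, it can mean that the maps disagree. Species in hard-to-classify places then appear to shun almost every habitat. Any score that mixes amount with confidence makes the clearest cases look the richest.

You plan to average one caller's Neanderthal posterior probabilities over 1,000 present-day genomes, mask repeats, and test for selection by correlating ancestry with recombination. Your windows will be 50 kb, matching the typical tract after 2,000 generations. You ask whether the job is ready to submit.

Your posteriors also mix amount with confidence. Regions of high recombination are your hard-to-classify places, because their tracts are short and easily missed. They will probably look too poor in ancestry, which could hide purging or suggest that Neanderthal DNA was favoured.

So please hold the job. Tract length overstates your resolution: callers agree only weakly at tens to hundreds of kilobases, and need several megabases to agree well. At fine scales, the choice of caller and threshold can turn your correlation negative. Add two more callers, and make thresholded maps alongside the posterior means. Replace the windows with a maximal overlap Haar wavelet transform, and see at which scales the maps match. Then correlate with recombination, jackknifing over chromosomes and checking gene density, and claim selection only where the result holds across callers and thresholds.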